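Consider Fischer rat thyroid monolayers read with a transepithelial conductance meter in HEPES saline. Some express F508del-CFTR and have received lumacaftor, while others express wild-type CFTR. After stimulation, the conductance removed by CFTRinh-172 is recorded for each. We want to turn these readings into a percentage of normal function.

Let M and W be the mutant and wild-type conductances with phosphate present. Omitting phosphate leaves W essentially intact but divides M by a factor f, probably through poorer channel opening. The reported percentage becomes 100 × M/(fW), so normalization cannot cancel f, which may be around four in these cells.

To remove f, bathe both sides in 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄ and retain the apical sodium that the effect requires. Because f is poorly characterized, measure it on matched monolayers with and without phosphate instead of assuming a value.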